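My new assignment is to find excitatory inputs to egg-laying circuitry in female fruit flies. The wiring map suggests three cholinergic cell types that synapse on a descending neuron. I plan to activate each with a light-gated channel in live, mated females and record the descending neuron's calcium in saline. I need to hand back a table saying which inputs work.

If I rush, I could put "nonfunctional" beside an input that is merely masked. Inhibition makes the male LC10a-to-aDN pathway look silent in just this sort of recording, so I should check for the same thing in my cells.

Clear responses in saline can go straight into the table. For the others, I'll try 15 minutes of 150 µM picrotoxin and 50 µM CGP54626, then stimulate with the drugs still on. I'll also try the mixture with 300 µM picrotoxin. My candidates are cholinergic, so they don't rely on the inhibitory receptors I'm targeting.

I need the same dendritic patch at the synapses before and after, with axons analyzed apart. Picrotoxin may set cells off by itself, which means including vehicle-only females and treated females reared without retinal. Only stimulus-timed events missing from both will count.

Anything that emerges gets listed as revealed by disinhibition, pending a separate test of directness. If an input stays quiet at the top dose, I'll verify stimulation in a known target and enter "inconclusive."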